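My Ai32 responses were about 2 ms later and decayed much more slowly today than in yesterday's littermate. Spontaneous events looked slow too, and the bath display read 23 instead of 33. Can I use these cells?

Yes for whether a connection is present, but don't pool their latencies, kinetics or amplitudes with yesterday's. Cooling by 10 °C slows ChR2, spike initiation, release and receptor gating enough to explain both changes. The slow spontaneous events point to temperature too, since they don't depend on ChR2. Label these cells as 23 °C and analyze them separately, as a Q10 correction won't be reliable.

Before the next session:

- Check that the heater is on, its cable is connected and the thermistor is submerged.
- Measure beside the slice with a separate probe, with perfusion at 2 to 3 mL/min.
- Warm one cell to 33 °C while stimulating. If responses stay slow, check series resistance, which also filters both kinds of event.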